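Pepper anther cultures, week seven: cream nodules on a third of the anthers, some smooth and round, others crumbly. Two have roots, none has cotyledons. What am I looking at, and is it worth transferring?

You most likely have a mixture of callus and a few embryos, and the smooth ones are worth transferring. Crumbly nodules are callus, often from the anther wall or filament, and rarely regenerate in pepper. Smooth, round ones may be globular embryos or just compact callus.

Nudge them under a dissecting microscope. An embryo emerges from inside the anther, has a continuous skin and lifts away cleanly, while callus is fused to the tissue beneath. For the rooted pair, a single root on an elongated axis suggests an embryo with a poor shoot pole, which is common in pepper. Roots from a shapeless lump are adventitious and unlikely to give a plant.

Move the smooth and rooted structures to hormone-free MS with 2% sucrose, at 25 °C under a 16 hour day. Leave any smaller than about 2 mm on their anther and move both together. If they stall, try 0.1 mg/L kinetin. Real embryos should elongate and green within three to four weeks.

Keep the remaining anthers until about week twelve, as embryos can come late. Check any plantlets by flow cytometry, and use markers on diploids to rule out somatic origin. Next time, remove the filaments completely and reduce the auxin or add 0.25% activated charcoal to limit callus.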